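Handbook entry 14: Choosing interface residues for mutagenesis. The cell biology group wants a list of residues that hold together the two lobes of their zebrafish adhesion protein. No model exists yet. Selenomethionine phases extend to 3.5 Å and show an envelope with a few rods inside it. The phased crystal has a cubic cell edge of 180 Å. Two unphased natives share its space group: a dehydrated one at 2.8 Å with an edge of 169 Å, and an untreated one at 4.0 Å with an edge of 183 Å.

Choosing residues requires side chains, so we ultimately need the 2.8 Å data. Do not begin by averaging with them. That cell has lost about 17% of its volume, and the lobes may have twisted in ways that one operator cannot describe.

1. Rank the natives by cell difference and take the 183 Å crystal first. Its molecule is more likely to match, and a difference of 1–2% can supply new phase information. A truly isomorphous crystal would add little.

2. Judge it by I/σ and Rpim ≈ Rmerge/√(multiplicity − 1), because Rmerge rises with multiplicity.

3. Apply density modification to the experimental map, place tentative helices and build a mask around them to define the region being averaged.

4. Run cross-crystal averaging in DMMULTI with consistent indexing, supplying only amplitudes and sigmas for the native. Keep the molecule's orientation and position relative to the symmetry axes, and refine this near-identity operator. Averaging needs a nearly correct start.

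5. Look for better connectivity and new secondary structure, then assign domains and dock homologues roughly. One lobe may stay poor. Choose no mutations yet, because side chains are unlikely to show.

6. Cut out each domain's averaged density and search with it separately against the 2.8 Å data by molecular replacement. This lets the lobes take new positions and avoids the errors of crude coordinates. If one searches poorly, suspect an internal hinge.

7. Check borderline hits geometrically. A top Z-score near 6 can be right if the domain adjoins its confidently placed neighbour. Calculate combined phases, build only if both lobes are interpretable, and confirm with Rfree.

8. List the interface residues, checking against the averaged map, since dehydration may have altered the contacts.

This order has limited evidence behind it and the percentages are not thresholds, so let the map at step 5 decide whether to continue.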